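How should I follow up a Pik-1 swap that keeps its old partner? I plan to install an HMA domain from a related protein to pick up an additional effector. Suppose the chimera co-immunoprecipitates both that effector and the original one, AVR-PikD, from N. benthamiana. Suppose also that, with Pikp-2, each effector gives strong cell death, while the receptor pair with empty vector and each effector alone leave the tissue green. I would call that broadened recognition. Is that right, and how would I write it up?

Yes, that would be broadened recognition.

A retained band is misleading when the original effector comes down but no longer activates the receptor. This happens with Pikm-1 carrying the OsHIPP43 domain, and AVR-PikD can associate with Pikm-1 that has no integrated domain at all. In your scenario, however, AVR-PikD still triggers cell death, and your green controls exclude both an autoactive pair and an effector that kills tissue by itself. The chimera therefore recognises it, whichever part of the protein accounts for the band. A domain-deleted receptor could not overturn that conclusion, so you can follow the ordinary route.

1. Repeat the cell death assay on independent batches of plants. Put both effectors and the negative controls on the same leaves, and rotate their positions.
2. Include the parent receptor with each effector. It should respond to AVR-PikD and not to the additional effector, which documents what the swap has added.
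3. Score every patch at the same time after infiltration on a fixed scale, preferably blind. Show the distribution of scores as well as representative photographs.
4. Confirm by immunoblot that the proteins accumulate, particularly in combinations that give no response.
5. Present the co-IP with its inputs, recovered bait and usual negative control. Describe it as association with both effectors, in agreement with the activation results.
6. State the conclusion for the system you used: with Pikp-2 in N. benthamiana, the chimera retains its response to AVR-PikD and gains a response to the second effector.

Report the specificity as broadened, and advance the construct to disease resistance tests in rice.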